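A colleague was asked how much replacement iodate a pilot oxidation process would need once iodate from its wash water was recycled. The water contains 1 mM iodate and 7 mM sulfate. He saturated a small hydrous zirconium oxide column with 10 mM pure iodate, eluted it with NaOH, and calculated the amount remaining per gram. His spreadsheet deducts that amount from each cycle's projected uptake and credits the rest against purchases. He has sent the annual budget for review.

Repeat the loading with real wash water on fresh oxide before using any recycling credit. The deduction in this budget comes from concentrated, competitor-free loading, and that residue largely disappears with more dilute feed containing sulfate. Because service uptake is also several times smaller, the deduction could cancel nearly the entire credit and make useful recycling look worthless. Converting it to a percentage would soften the error but still overstate purchases.

Obtain the budget inputs in this order.

1. Run the wash water at its working pH until the outlet iodate concentration stabilizes at the inlet value, after any overshoot.
2. Find capacity from q = Σ(C₀ − C)ΔV/m, with inlet concentration C₀, outlet concentration C, fraction volume ΔV and oxide mass m. Count negative contributions, which represent iodate displaced by sulfate.
3. Give the bed a short rinse and apply 0.1 M NaOH until release becomes negligible. Calculate recovery R as moles released divided by moles bound. Verify an apparent loss through iodine analysis of the solid.
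4. Rinse and restore the bed with 0.1 M HCl until outlet pH equals inlet pH. Skipping the acid can cost half or more of the next uptake.
5. Complete several cycles. Budget the first separately, because new material may give back less.
6. For beds loaded to the same endpoint, calculate each cycle's credit as q × R × plant sorbent mass. Add the credits for the year, allow for downstream handling losses, and subtract the result from annual iodate demand.

The likely outcome is a modest q with R close to one, so capacity will be the main limit on the credit.

Sulfate may keep iodate off the irreversible sites, but lower iodate concentration may also contribute, and the budget need not assume either explanation. Support for the recovery pattern is limited to small beds of amorphous oxide over a few cycles. Check it during pilot operation before committing to a full year's order.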